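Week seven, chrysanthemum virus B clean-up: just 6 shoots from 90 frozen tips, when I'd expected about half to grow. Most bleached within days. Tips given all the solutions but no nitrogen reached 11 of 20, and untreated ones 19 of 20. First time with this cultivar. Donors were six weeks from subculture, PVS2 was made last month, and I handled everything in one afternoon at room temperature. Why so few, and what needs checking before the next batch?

Most likely the tips weren't vitrifying properly, on top of being injured by the solutions. The solutions cut regrowth from 95% to 55%, but freezing took it to 7%, killing nearly nine in ten of those you'd otherwise have recovered. Dissection and medium look fine, and bleaching fits either injury.

My first suspect is poor conditioning for this cultivar, leaving tips both sensitive to PVS2 and too wet to freeze. Use uniform 1 to 1.5 mm apical tips from vigorous shoots about three to four weeks old. Step the preculture through 0.3, 0.5 and 0.7 M sucrose over two to three days, load for 20 to 30 minutes, and apply PVS2 on ice to reduce toxicity.

Next is slow cooling or warming, which the unfrozen controls never experience. Freeze in tiny droplets on foil and move straight from nitrogen into several millilitres of 1.2 M sucrose, unloading for 20 to 30 minutes. If you use vials, warm them immediately in a 40°C bath.

Third is timing drift. With 90 tips in one afternoon, some may have sat in warm PVS2 much longer than the controls. Check whether the six survivors were among the first frozen, and work in separately timed groups of ten. Month-old PVS2 is usually fine if kept sealed and cold, but check the recipe and remake it, remembering that the percentages are weight per volume.

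Before another big batch, compare 20, 40 and 60 minutes on ice, with ten frozen and ten unfrozen tips each. Healthy controls with dead frozen tips point to insufficient dehydration or slow warming, while losses in both mean solution injury. Plunge a plain PVS2 droplet too, which should stay clear. Recover tips in darkness for the first week to limit bleaching.

If no exposure works, try PVS3 for 60 to 90 minutes, which often suits chrysanthemum. Meanwhile, test your six shoots and retest negatives after weaning, as you may already have a clean line.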